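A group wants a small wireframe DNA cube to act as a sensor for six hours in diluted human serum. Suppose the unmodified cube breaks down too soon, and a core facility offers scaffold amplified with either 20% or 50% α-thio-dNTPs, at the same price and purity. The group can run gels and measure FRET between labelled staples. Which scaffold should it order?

**What would a hasty choice of 50% get wrong?**

It would assume that any scaffold the polymerase can make will also fold. In small wireframes, substitution of 35% or more can impair folding and give poorer serum survival than 20%. Misfolding is a likely reason for the poorer survival, although weaker particles may instead come apart in low magnesium.

**How much can the group count on from 20%?**

Replacing 20% of each dNTP can roughly double the intact fraction after ten hours compared with unmodified scaffold. That is known from FRET on a pentagonal bipyramid in diluted mouse serum. For a cube in human serum, the benefit and the penalty at higher levels are plausible but need checking.

**What should the group do?**

It should compare folding with an unmodified control by gel, then incubate replicates for six hours in its serum and in matched nuclease-free buffer. It can measure the intact band, or use FRET with donor-only controls and a final DNase digestion. It should order 20% first, and try about 15% if that misfolds or falls apart in buffer.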